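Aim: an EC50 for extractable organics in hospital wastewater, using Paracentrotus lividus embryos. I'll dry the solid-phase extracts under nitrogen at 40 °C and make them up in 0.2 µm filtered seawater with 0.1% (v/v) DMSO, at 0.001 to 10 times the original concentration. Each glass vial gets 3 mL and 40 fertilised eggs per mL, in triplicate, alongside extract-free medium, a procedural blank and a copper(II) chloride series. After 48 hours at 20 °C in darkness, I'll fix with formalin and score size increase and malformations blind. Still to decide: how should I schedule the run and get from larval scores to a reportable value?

My first question is whether the DMSO could stunt larvae by itself. At 0.1% it is a routine carrier level for these embryos, and trouble generally needs several times more. With the same amount in every dilution, the extract-free medium and the procedural blank, any small effect is also in the baseline, so I wouldn't change it.

I also wonder about losses during drying. Nitrogen at 40 °C will remove volatiles, but the stated target is the extractable organics, so that defines the scope of the value without undermining it.

I'd go ahead, preparing the vials and bringing them to 20 °C before spawning. I'd confirm at least 90% fertilisation, add about 120 eggs per vial within roughly half an hour, and immediately fix spare eggs for the starting diameter. At 48 hours I'd fix in loading order, measure the maximum dimension of about 35 individuals per vial, including arrested ones, and score about 100 for malformations. I'd accept the run if controls give roughly 80% or more normal four-armed plutei, the blank matches them, and copper falls within the laboratory's usual range. Then I'd subtract mean egg diameter from each vial's mean size, divide by the solvent control's increase, and fit a log-logistic curve against concentration. Malformations get a separate binomial fit allowing for background abnormality. I'd report each EC50 with its 95% confidence interval as a multiple of the original wastewater concentration, or as greater than 10× if the effect never reaches half.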